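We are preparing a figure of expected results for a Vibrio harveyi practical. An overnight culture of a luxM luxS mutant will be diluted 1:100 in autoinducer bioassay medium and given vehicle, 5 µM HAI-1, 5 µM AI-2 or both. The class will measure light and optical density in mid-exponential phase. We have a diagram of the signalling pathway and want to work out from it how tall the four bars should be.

The usual approach gives each signal a sizeable share of full brightness, but that treats the receptors as independent light switches. They actually feed one relay, whose phosphorylation keeps LuxR low. Empty receptors keep supplying phosphate, and occupied ones are only partly inhibited. One signal can therefore reach its receptor and still leave the cells nearly dark.

It follows that you must first list every signal present at read time. This mutant retains CqsA, but its product, CAI-1, accumulates mainly around stationary phase. If unsure, test fluids collected during growth with signal-specific reporters.

Next, find a known case with the same blend. Early HAI-1 add-back resembles a luxS cqsA mutant, which makes only HAI-1 and is dark. **On a logarithmic axis, draw HAI-1 about a thousandfold below AI-2.** Draw vehicle near the bottom too, and the mixture at least as high as AI-2. Exoprotease activity and kinase inhibition scale differently and cannot supply these heights.

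Once AI-2 has reduced the phosphate flow, HAI-1 can matter much more. Cross both signals at 0, 0.1, 0.25, 1, 5 and 25 µM. Expect AI-2 to level off above about 5 µM. At 0.1–0.25 µM AI-2, expect 0.1 µM HAI-1 to roughly double the light, with little gain from more.

For each well, calculate R as blank-corrected light divided by optical density. Summing two single responses counts the baseline twice, so a mixture is more than additive when:

R(both) > R(HAI-1) + R(AI-2) − R(vehicle).

Use D-HAI-1, since the L-isomer is essentially inactive, and check that it boosts low-dose AI-2 before doubting the stock.

Finally, accumulated CAI-1 may brighten late HAI-1 wells. That explanation is unproven and results vary between laboratories, so read both early and late, and compare a triple synthase mutant with and without a CAI-1 source. Do not extend the ratio to overnight readings, spent medium or receptor mutants.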